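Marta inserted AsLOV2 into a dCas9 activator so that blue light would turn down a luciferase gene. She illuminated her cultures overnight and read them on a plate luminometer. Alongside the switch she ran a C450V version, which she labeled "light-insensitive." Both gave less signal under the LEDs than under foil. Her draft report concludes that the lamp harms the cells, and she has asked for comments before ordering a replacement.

The lamp may be fine. C450V blocks the flavin adduct, yet a strong switch carrying it can still respond tenfold or more overnight. Marta should make Q513L (full-length phototropin numbering), the better first choice for a dark-state control. She should run it, the parent and the activator without AsLOV2 under her usual exposure and in darkness. If C450V responds but the insert-free activator does not, she should suspect residual switching. Results differ between labs, so she must confirm that Q513L gives a background-subtracted dark/light ratio near one and output resembling the unlit parent's.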